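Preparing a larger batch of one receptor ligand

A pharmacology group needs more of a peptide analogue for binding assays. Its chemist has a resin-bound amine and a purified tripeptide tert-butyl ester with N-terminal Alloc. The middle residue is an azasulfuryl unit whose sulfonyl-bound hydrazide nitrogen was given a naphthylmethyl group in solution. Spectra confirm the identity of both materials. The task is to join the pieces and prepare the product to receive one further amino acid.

Before activating an azasulfuryl fragment, look at what its sulfonyl-bound hydrazide nitrogen carries. With hydrogen there, the acid can cyclize to a sulfahydantoin or break apart, leaving just its first residue on the support. Such fragments need a temporary Fmoc group on that nitrogen. Deprotonation is the suspected trigger, although the mechanism is unproven.

Here the nitrogen bears naphthylmethyl and has no proton to lose. Ordinary fragment coupling is appropriate, and all of the following steps are run at room temperature.

1. Release the acid by stirring the ester in 1:1 TFA/dichloromethane for 1.5 hours. Evaporate thoroughly so that residual TFA does not interfere with coupling.
2. Swell the resin in DMF. Add the acid, diisopropylcarbodiimide and HOBt, each at 1.25 equivalents relative to resin amine, and agitate for 18 hours.
3. Wash the resin and cleave a small portion for LC-MS. Confirm the mass of the complete product, including Alloc and the side chain, and look for unreacted starting peptide. A Kaiser test is a useful companion, but it cannot identify what has become attached.
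4. Cap any remaining amines with acetic anhydride so that they cannot grow into shorter contaminants.
5. Expose the N-terminus with 0.2 equivalents of Pd(PPh3)4 and 7 equivalents of dimethylbarbituric acid in 3:2 dichloromethane/DMF. Give two treatments of 2 hours each.
6. Wash with 0.5% sodium diethyldithiocarbamate. This removes residual palladium and matters for successful elongation. Rinse with DMF, then couple the final amino acid.

Installing the side chain in solution, as this chemist did, is the preferred route when one compound is wanted in quantity. The fragment reaches the resin ready to use, and no alkylation on the support is required.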